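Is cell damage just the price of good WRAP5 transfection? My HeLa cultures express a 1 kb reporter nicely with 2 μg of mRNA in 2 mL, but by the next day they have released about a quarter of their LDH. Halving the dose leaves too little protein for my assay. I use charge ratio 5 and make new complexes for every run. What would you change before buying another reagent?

I would change how long the complexes sit in the refrigerator. Making them anew seems safest for potency, but it may give you their harshest form. After 30–90 days at 4 °C, the same formulation can spare membranes and still deliver well. Free peptide may gradually join the particles or stick to the tube, although neither explanation has been tested.

Use 3 nmol of WRAP5 per microgram of mRNA, with each in an equal volume of 5% glucose. Pipette the mRNA into the peptide, let it stand for half an hour, and sonicate for five minutes. Refrigerate it for a month **with the components already combined**. Nobody knows whether a shorter wait is enough.

The supporting evidence is slim, so test your batch beside a new one on the same plate. Leave serum out for the first four hours, restore it to 10%, and read both LDH and expression at 24 hours, using one blot for all samples. Less LDH with enough reporter means you can switch. If the reporter vanishes along with the toxicity, suspect that you lost material during storage.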